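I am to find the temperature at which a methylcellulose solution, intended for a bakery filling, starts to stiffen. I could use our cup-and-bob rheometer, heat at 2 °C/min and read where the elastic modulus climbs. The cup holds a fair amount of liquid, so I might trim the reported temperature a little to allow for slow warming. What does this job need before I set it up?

I shouldn't assume which way the error runs. In a cup and bob, 5.5 wt% aqueous atactic poly(N-isopropylacrylamide) starts stiffening at a lower recorded temperature at 1–2 °C/min than on slow ramps. That result varies among labs and need not transfer to methylcellulose, but if it does, trimming would worsen my answer. I'll run 0.2 and 2 °C/min twice each, on fresh portions at a strain within the linear range. If the onsets match within scatter, I'll keep the fast ramp. Otherwise, I'll slow down until the onset stays put.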